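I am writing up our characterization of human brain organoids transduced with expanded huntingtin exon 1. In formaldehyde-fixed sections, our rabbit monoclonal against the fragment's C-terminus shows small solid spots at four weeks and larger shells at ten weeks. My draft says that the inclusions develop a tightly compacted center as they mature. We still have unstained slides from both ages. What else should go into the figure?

Add a panel showing the same inclusions with two antibodies. Your shells do not establish compaction, because a center left dark by one clone can be labeled by another without any unmasking treatment.

Obtain several non-rabbit clones against the pure proline repeats, since any single one may fail on your construct. Pair each with your rabbit antibody on slides from both ages and from untransduced organoids. Skip retrieval, as it could change the contrast under examination. Trace intensity across each inclusion's center in both colors, including those visible in only one, and record ringed, filled or unlabeled for each color.

Should a partner light up the centers, general antibody exclusion becomes unlikely, and you can write that epitope availability differs between rim and interior. Should they all outline shells, list limited penetration, masking and epitope loss as unresolved.

Until then, write only that the C-terminal epitope was detected at the rim, a pattern known to vary by clone. Its molecular cause and bearing on toxicity are unknown, and your slides must show whether organoids behave like simpler cultures.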